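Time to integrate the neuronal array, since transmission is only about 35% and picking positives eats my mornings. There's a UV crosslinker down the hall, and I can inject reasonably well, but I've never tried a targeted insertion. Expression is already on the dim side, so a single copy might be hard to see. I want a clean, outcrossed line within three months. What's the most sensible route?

Use the crosslinker, since integrating the existing array keeps it multicopy. Freeze the parent strain, then irradiate about 100 positive L4s on unseeded plates, lids off, at 254 nm and 300 J/m² (300 on a display reading in 100 µJ/cm² units).

Recover them on food, single 200 positive F1s, and single four to eight F2s from plates with roughly 75% transmission or better. Keep those giving 100% positive progeny. Allow three to four weeks for this and five to six for outcrossing four to six times. Carry two or three independent lines, comparing brightness and behavior, because insertion sites matter.

Irradiate a second batch a week later as insurance. If both fail, try CRISPR-directed array integration. If the signal is already barely usable, reinject at a higher concentration first, as integration won't reliably brighten it.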